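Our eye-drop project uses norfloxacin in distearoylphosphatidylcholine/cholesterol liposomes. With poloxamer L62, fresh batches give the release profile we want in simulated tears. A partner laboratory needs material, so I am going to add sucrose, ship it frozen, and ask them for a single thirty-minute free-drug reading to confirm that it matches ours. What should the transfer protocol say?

Begin the protocol with a test freeze at your own bench. Sucrose does not protect against every surfactant. With ciprofloxacin liposomes, poloxamer L62 and polysorbate 80 can cause agglomeration, whereas polysorbate 20 and Brij 30 are compatible. That knowledge is narrow, so your drug and lipid need their own screen.

Freeze several concentrations of your poloxamer and both compatible surfactants at about 4:1 sucrose to lipid by weight. Keep unfrozen and surfactant-free frozen controls. Look at each vial upon thawing and half an hour later, and reject sediment or increasing haze.

Next, replace the single reading. A burst during freeze-thaw followed by slow release could match your thirty-minute value by coincidence. Have both laboratories report percent free drug initially, R0, and at thirty minutes, R30, then calculate 100 × (R30 − R0)/(100 − R0).

Ciprofloxacin crystallizes inside frozen vesicles, cutting that value roughly in half. Norfloxacin may behave differently, which your controls will reveal. Ship frozen only if both the burst and the corrected release suit your purpose.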